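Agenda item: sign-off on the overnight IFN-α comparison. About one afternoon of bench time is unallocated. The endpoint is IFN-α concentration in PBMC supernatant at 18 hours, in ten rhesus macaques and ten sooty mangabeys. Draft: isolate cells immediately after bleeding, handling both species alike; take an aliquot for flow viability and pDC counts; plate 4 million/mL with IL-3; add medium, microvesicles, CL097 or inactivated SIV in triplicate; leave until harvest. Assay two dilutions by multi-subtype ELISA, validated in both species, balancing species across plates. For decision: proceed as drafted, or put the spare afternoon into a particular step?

The comparison depends heavily on plasmacytoid dendritic cells, which are scarce, fragile and responsible for most of the IFN-α elicited by these stimuli. Delayed or unequal processing could easily create a species difference, but the cells are isolated immediately and handled alike, and IL-3 supports their survival overnight. The species might also differ in pDC frequency. The flow aliquot covers that, allowing concentration to be interpreted alongside the number of pDCs plated and the starting viability.

I next consider whether a response to inactivated SIV could come from cellular material in the preparation. The microvesicle arm addresses that, medium gives the baseline, and CL097 shows whether the cells can respond to a defined TLR7/8 agonist. A low SIV response in one species would therefore be interpretable without another condition.

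The assay could mislead if its antibodies favoured one species or a narrow set of subtypes, but it is a multi-subtype ELISA validated in both. Two dilutions give room for high responders, and balancing species across plates keeps plate effects out of the contrast. Repeating that validation would buy very little.

That leaves the culture itself. Four million cells per mL is fairly dense, though reasonable for 18 hours. Sampling earlier could reveal different kinetics, and counting again at harvest could reveal different survival, but both would help explain a difference in accumulated IFN-α without being necessary to measure it. The stated endpoint is the concentration at 18 hours. Opening the plates midway would also disturb the cultures and change their volumes. Extra wells would scarcely improve precision, since triplicates already handle pipetting noise and the ten animals per species are the real replicates.

I can't identify a step where the spare afternoon would be likely to change the result or its interpretation. I would sign off on the protocol as drafted and leave that time free for other work.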